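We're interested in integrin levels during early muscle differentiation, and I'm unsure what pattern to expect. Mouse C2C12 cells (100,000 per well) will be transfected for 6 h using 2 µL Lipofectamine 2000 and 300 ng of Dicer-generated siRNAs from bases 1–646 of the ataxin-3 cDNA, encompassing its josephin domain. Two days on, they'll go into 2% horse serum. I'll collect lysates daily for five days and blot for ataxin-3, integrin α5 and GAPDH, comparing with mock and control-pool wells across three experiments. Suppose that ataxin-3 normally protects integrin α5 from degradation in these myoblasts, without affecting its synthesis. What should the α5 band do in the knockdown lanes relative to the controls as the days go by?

The α5 band should be weaker in the knockdown lanes than in the mock and control-pool lanes on the same day, while GAPDH stays even. It may already be lower at your first collection, and the gap should persist or widen over the next few days while ataxin-3 remains depleted.

With synthesis unchanged, faster degradation means that α5 settles at a lower level. For example, doubling its degradation rate would eventually halve the band. You should therefore expect a reduction with some protein remaining. Control α5 may itself fall as the myoblasts differentiate, so the informative measure is the knockdown-to-control ratio on each day. Your last samples come about a week after transfection, and if the ataxin-3 band returns by then, the α5 gap may narrow.

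Because the pool covers the josephin domain, I considered whether it could also silence Josd1 or Josd2. That would require closely matching stretches of roughly 20 nucleotides, and these proteins are only distant relatives of ataxin-3, sharing a fold and catalytic residues with little identity at the RNA level. A diced pool also spreads the dose across many different siRNAs, so any chance match would be a very small part of it. Meaningful silencing of those relatives is unlikely, and a reproducible fall in α5 that tracks the knockdown can reasonably be attributed to loss of ataxin-3.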